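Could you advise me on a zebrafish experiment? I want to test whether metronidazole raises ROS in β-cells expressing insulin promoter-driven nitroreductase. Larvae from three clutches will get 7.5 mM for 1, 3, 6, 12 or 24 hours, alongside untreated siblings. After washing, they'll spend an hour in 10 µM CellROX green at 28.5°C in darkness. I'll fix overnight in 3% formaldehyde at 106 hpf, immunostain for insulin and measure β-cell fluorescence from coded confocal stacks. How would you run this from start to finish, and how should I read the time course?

I'd run it essentially as planned, staggering the starts so everyone finishes together, and read increased β-cell CellROX signal over untreated siblings as increased ROS.

Allowing an hour for dye before fixation at 106 hpf, start treatments at about 81, 93, 99, 102 and 104 hpf, slightly earlier to accommodate washing. Split each clutch across all groups, aiming for roughly 10 larvae per clutch per group. Make metronidazole fresh, protect it from light and match any solvent in controls. Wash several times, stain together, rinse and fix. Keep the immunostaining short and dark, use a far-red secondary, and image promptly with identical settings. Include no-dye larvae for background and treated nitroreductase-negative siblings to establish enzyme dependence.

Could reduced metronidazole light up the dye directly? It would have to be present alongside the probe and oxidise it. But you wash out the drug before adding dye, this small, permeable molecule should leave readily, and its reactive intermediates are short-lived. The nitro radical anion also tends to donate an electron, whereas CellROX needs to lose electrons, and the usual E. coli NfsB enzyme largely bypasses that radical through two-electron reduction. I wouldn't change the design for that.

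Use insulin to outline the cells, including their nuclei, because oxidised CellROX green binds DNA. Measure background-subtracted mean intensity, average per larva, and compare durations with clutch as a block. Count β-cells in the same stacks.

Each point reports oxidation during the hour after that length of exposure. An increase at 1 to 3 hours, with cell numbers intact, would put ROS ahead of cell loss, while a further climb would suggest mounting stress. By 12 to 24 hours, expect ablation to be under way, so you are measuring the remaining cells. A late plateau or dip alongside falling counts would fit loss of the most affected cells.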